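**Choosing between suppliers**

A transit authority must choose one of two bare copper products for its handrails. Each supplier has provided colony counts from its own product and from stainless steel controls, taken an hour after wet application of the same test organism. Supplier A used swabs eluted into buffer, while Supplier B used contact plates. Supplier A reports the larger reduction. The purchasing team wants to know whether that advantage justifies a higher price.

The products cannot yet be ranked. Contact plates can recover 100–1,000 times as many colonies from copper as swabs do, probably because injured cells recover on gel but perish during swabbing and elution. Steel controls do not cancel this effect, since the methods nearly agree there. Supplier A could thus gain two or three logs from sampling alone.

Retest both products and matched steel with both methods, using separate, equal areas and identical exposure times, medium and incubation. Within each method, calculate:

Efficacy = mean log10(steel count) − mean log10(copper count).

Compare swab efficacy with swab efficacy, and contact efficacy with contact efficacy. Plate all the swab liquid, and where copper yields nothing, use the detection limit and report the efficacy as a lower bound. Do not adjust the existing figures by a standard factor, because the gap varies widely and must be measured for each product.

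Pay more only for an advantage that survives this comparison. Swabs better resemble standard efficacy tests, while contact plates detect more survivors. Which better predicts transfer to passengers' hands is unknown.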